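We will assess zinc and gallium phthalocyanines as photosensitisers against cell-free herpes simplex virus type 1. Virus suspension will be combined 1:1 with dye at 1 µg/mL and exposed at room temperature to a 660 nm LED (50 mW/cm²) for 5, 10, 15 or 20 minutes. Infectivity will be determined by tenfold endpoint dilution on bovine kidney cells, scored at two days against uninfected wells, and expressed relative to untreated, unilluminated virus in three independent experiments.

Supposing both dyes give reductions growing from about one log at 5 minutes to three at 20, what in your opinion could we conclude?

Photodynamic inactivation relies on a target that absorbs little of the light itself, associates with the dye, and has essential components that singlet oxygen can damage. HSV-1 fits well. Its lipid envelope and entry glycoproteins are vulnerable to oxidation, and both phthalocyanines absorb strongly in the red.

Because the reference is untreated and unilluminated, any effect of light alone is included in the measured reduction. The doses are 15 to 60 J/cm², but proteins, nucleic acids and lipids have essentially no absorption at 660 nm, so direct photochemistry should be slight. Water and ordinary medium also absorb little there. Heating would have to bring the sample to roughly 50 °C to remove several logs within minutes, whereas a rise of a few degrees is more plausible at this irradiance. Light alone is therefore a very unlikely explanation for a thousandfold loss.

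Endpoint titration also assumes that the inoculum carries nothing that harms the indicator cells. The dye starts at 0.5 µg/mL after mixing and falls tenfold with each dilution, so with a reasonably high-titre stock little remains in the wells that determine the endpoint. Carryover is also the same at every exposure time and would not produce the trend. Some inactivation by dye in the dark is possible, but a progressive three-log loss in 20 minutes at this submicromolar concentration would be surprising.

The reasonable conclusion is that both dyes photoinactivate cell-free HSV-1 in an exposure-dependent manner, removing about 90% of infectivity at 5 minutes and 99.9% at 20, provided the titres remain above the detection limit. Light-only and dark-dye samples at 20 minutes would document the attribution and should show little loss. The results would not rank the two dyes, identify the damaged viral component, or establish activity in infected tissue.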